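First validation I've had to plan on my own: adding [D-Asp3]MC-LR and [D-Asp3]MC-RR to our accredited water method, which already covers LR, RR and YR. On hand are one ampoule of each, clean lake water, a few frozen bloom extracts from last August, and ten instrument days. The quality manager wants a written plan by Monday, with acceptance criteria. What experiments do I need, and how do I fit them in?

Plan this as an extension of scope, covering selectivity, calibration, recovery, precision, matrix effects, quantification limit (LOQ) and stability. These criteria are typical, but your existing method's take precedence.

- On days 1 and 2, optimize two transitions each and check blanks and bloom extracts for interference. Require blanks below 30% of the LOQ, retention within 0.1 minute and ion ratios within 30% of standards. For [D-Asp3]MC-LR (m/z 981.5), quantify on 539.3 and qualify on 375.2, setting the LOQ on these weaker ions. Where LR dominates, isomers lacking an Adda backbone methyl can inflate results from the usual 135.1 while passing retention and ratio checks.
- On day 3, run six calibration levels (within 20% of nominal, 30% at the lowest), carryover, and lake extracts spiked after extraction (matrix effect within 20%, or compensated).
- On days 4 to 6, extract one batch daily, with blanks and five lake water spikes each at the LOQ, middle and high levels. Require 70 to 120% recovery and RSD within 20%, and estimate uncertainty from these data.
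- On day 7, run bloom extracts unspiked, spiked and diluted, requiring agreement within 20%. The Adda isomers' prevalence is uncertain, so also compare [D-Asp3]MC-LR results across all three ions: an excess from 135.1 alone suggests them.
- On day 8, reinject stored extracts, allowing 15% change.
- Keep days 9 and 10 for repeats.

Aliquot both ampoules into glass and freeze them on opening. Include LR, RR and YR throughout to show they still pass. The Dha7 isomers can coelute with your analytes, so without standards proving separation, state that results may include them. Ask your quality manager now whether the accreditation body must approve the extension first.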